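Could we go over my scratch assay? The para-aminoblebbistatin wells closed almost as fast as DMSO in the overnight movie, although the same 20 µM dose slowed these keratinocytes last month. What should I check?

My first suspect is the dose the cells actually received, especially if you used the same stock tube as last month. Repeated opening lets DMSO absorb water, and compound can come out of solution. Check the dilution arithmetic, look for crystals, and use an unopened aliquot or fresh stock, mixed thoroughly into warm medium. Make sure the drug went in after the last wash.

Next, compare the DMSO wells between months. If they were faster this time, or the scratches narrower, both groups may have closed early enough to hide a difference. Measure edge advance in µm per hour over the first six to eight hours. If the controls were slower, look at the health of the culture instead.

The cells may also have changed. Myosin II inhibition can slow, spare or even speed keratinocyte migration depending on conditions, and 20 µM may inhibit only partly. Match last month's passage, confluence, coating, calcium and growth supplements as closely as you can.

Your existing movie is the quickest way to separate these. Inhibited cells usually show long trailing tails, and some fail cytokinesis and become binucleate. If you see that, the drug is working, so concentrate on the analysis and culture conditions. If they look just like the controls, treat sparse cells with old and fresh stock for an hour or two and compare their shapes. A response only to fresh stock settles it.

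For the repeat, run old stock at 20 µM beside fresh stock at 10, 20 and 50 µM, with three wells each and matched DMSO. Pretreat for 30 to 60 minutes and replace the drug after washing away scratch debris. Culture inserts help if gap widths vary. If your lamp stays on between frames, include a plate kept dark, since intense white light can undo the drug's effect in urchin embryos, though that may not apply to your setup. If fresh drug changes cell shape but still doesn't slow closure, track individual cell speed and directionality, since closure may depend little on myosin II under these conditions.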